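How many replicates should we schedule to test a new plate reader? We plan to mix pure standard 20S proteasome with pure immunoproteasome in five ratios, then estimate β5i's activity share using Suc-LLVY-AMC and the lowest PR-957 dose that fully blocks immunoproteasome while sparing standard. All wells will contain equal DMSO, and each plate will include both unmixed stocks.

**Best answer:** Solvent effects are the usual concern, but your matched DMSO covers them.

Before counting replicates, consider that you are applying one target's minimal dose to a mixture. That can make a less sensitive component look unresponsive, a bias that repetition cannot remove. In tissue, the β1–β2–β5i intermediate needs more PR-957 than immunoproteasome, going by engineered-cell evidence, so its leftover activity can be mistaken for β5.

However, this requires a less sensitive β5i particle in the tube. You are making the mixtures from two pure stocks, and all your β5i is in the very particle used to set the dose.

Keep that dose. Start with triplicate treated and vehicle wells on three separate days. Calculate inhibition as I = 1 − treated rate/vehicle rate, and the share as (I_mix − I_standard)/(I_immuno − I_standard). Let the day-to-day scatter decide whether you need more runs.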